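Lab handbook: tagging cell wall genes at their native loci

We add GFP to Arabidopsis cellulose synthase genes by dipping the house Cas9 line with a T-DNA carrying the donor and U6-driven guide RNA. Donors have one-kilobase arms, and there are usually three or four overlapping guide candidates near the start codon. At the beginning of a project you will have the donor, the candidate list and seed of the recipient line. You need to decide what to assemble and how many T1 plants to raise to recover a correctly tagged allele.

1. Test each candidate separately in the house line, scoring indels in about twenty transformants. Stronger cutting generally favours knock-in, but rankings from other Cas9 setups can mislead.

2. Assemble the donor with exactly one cassette of the top guide. This is the most important choice. A backup cassette looks free, yet beside an efficient guide, extra cassettes of either the same or different guides may contribute no cutting and leave you with several times fewer correct plants.

3. Use junction PCR only to make a shortlist. It also picks up partial and rearranged insertions, so a poor construct can score as well as a good one.

4. Enter a plant as precise only after primers outside both arms yield the correct full-length allele and sequencing confirms it. Divide these plants by all T1 plants screened to obtain p. This measures what we can actually use for imaging.

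5. Stop modifying the construct if p is a few percent. At that level, sowing more seed is safer than adding guides.

6. If p is only a fraction of a percent, try the second-best guide alone, three copies of the best, or four different guides. Poorly targeted loci are where additions can pay off. Multiple cassettes may also be considered when step 1 is impossible. The same U6 promoter can be repeated, as this does not appear to trigger silencing.

7. Raise about 3/p transformants, for example 120 at 2.5%. This gives a 95% chance of at least one precise event.

8. Dip the original construct alongside every redesign. Compare indel frequencies, and test precise counts with Fisher's exact test or a trend test across cassette numbers. The basis for steps 2, 5 and 6 is slim, other groups have had mixed results, and stronger Cas9 expression could change the outcome, so verify the rule at your locus.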